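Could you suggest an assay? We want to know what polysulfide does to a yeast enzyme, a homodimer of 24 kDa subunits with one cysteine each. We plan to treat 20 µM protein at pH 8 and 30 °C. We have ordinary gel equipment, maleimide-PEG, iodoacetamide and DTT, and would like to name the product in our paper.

The obvious choice is a maleimide-PEG shift, but that means identifying a delicate product by doing more chemistry on it. Reagents chosen for one job often do a second, and their product gets taken for yours. Chemists meet this when hydrochloric acid, added to remove a protecting group, also replaces bromine with chlorine on certain electron-rich rings.

Your delicate product could be a sulfur bridge between subunits. With single-cysteine versions of one repressor, a completely crosslinked sample can emerge from labeling as PEGylated monomer, probably through cleavage of such a bridge. DTT removes the PEG, exactly as it would from a persulfide. If your enzyme behaves likewise, which needs testing, you would miss the dimer and name the wrong product.

Use the shift as evidence of sulfur incorporation, and establish the prior form without label. Divide the treated enzyme into an unlabeled aliquot, one given 1–5 mM maleimide-PEG, and one given label and then excess DTT. Run all three on non-reducing SDS-PAGE without boiling. If the first is monomeric, a reversible shift supports a persulfide or longer chain. If it holds dimer that labeling converts to shifted monomer, report a probable sulfur bridge.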